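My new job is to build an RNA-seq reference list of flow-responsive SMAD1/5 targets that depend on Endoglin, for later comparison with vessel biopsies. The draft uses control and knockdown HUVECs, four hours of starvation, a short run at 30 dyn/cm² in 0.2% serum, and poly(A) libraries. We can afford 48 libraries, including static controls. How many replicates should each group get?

Four groups would allow twelve each. But before dividing, I notice that the reference comes from briefly stimulated, undersupplied cells, while the tissue is continuously stimulated and well supplied. Restricting an input tends to inflate the importance of whatever helps collect it, and replication only makes that bias more precise.

Serum provides the BMP9 and BMP10 that Endoglin helps collect. Their scarcity is the probable reason that knockdown weakens 30-minute pSMAD1/5 induction in 0.2% serum. In 20%, there's no detectable difference at that time, and, as it happens, knockdown cells have more pSMAD1/5 by 24 hours. My list could label genes as needing Endoglin when adapted cells would express them more strongly without it.

So the allocation changes. Unstarved cells in 20% serum get 32 libraries: control and knockdown, static and sheared, early and 24 hours, with four independent replicates. The starved short-run design gets the other 16, labelled ligand-limited. Before sequencing, I'll blot sister slides at 30 minutes and 24 hours and check ID3 and EDN1 transcripts. The biopsy reference will come from the 24-hour, full-serum contrast.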